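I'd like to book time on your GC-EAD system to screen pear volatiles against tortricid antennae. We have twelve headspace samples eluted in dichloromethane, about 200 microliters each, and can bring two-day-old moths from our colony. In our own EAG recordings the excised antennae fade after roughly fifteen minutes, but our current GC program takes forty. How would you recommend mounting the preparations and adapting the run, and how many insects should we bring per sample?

I'd mount live, intact moths and shorten the run to about 20 minutes. Restrain each moth in a cut pipette tip with its head protruding, secure the antenna with wax, insert a saline-filled reference capillary into an eye, and slip the recording capillary over the antennal tip. In humidified air, these preparations often last an hour or more. Isolated heads are an easier fallback.

- On a 30 m nonpolar column, try 1 to 2 microliters splitless, holding 40 °C for one minute, ramping at 15 °C per minute to 250 °C, and holding for five. Recheck active, crowded regions with a slower ramp.
- Mount only once the GC is ready, and puff a known stimulant before and after each run, so fading isn't mistaken for inactivity. Pear ester suits codling moth.
- Plan on five good recordings per sample, each from a different moth. Eight moths per sample allows for failures, so bring about 100 of each sex you want tested, prioritizing mated females for host location.

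Sixty recordings will take roughly a week. To save time, screen a pooled aliquot first, which also lets us check the method. Please bring a headspace blank, any GC-MS traces with retention indices, and the extracts kept cold in PTFE-capped vials, since dichloromethane evaporates readily.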